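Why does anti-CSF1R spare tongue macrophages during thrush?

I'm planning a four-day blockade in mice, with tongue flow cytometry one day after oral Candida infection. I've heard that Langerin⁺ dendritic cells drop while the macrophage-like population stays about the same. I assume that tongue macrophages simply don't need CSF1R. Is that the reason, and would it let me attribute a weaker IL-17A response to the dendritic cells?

You will see that pattern, but why the Langerin⁻ count holds up is unknown. Infection brings Ly6C⁺CCR2⁺ cells into that gate, so residents could be disappearing behind an influx. A steady total doesn't establish independence from CSF1R.

Blockade also reduces IL-17A-producing αβ T cells, γδ T cells and innate lymphoid cells. The likely explanation is loss of IL-1β, IL-6 and IL-23 from Langerin⁺ dendritic cells, though missing or impaired macrophages could explain it too.

Use the Langerin⁺ drop as your sign of successful treatment. Among live CD45⁺CD11c⁺MHCII⁺ cells, obtain separate absolute counts of Langerin⁺ cells, Langerin⁻ recruits and Langerin⁻ residents, estimating the last as Ly6C⁻CCR2⁻. Set each against infected mice given isotype. Include treated and untreated uninfected mice as well, because recruits can switch those markers off.

If residents decline, conclude that depletion was broad. If they persist while Langerin⁺ cells decline, conclude that it was selective within that gate. Surviving cells may still be disabled, so follow either result with a Langerin-specific method to test your IL-17A attribution.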